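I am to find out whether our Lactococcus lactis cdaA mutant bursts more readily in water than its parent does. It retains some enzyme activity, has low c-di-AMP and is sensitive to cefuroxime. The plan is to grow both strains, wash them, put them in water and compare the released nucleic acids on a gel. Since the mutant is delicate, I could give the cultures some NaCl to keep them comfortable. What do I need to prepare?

The broth needs the most thought, and the NaCl has to go. This kind of mutant lyses less in water after growing with salt, and washing doesn't undo that. By looking after the cells, I would shrink the very difference I am supposed to measure.

So I need unsalted glucose-yeast extract broth (GY), which takes 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4 per liter. I also need a wash buffer of 0.1 M K2HPO4, pH 6.5, with 10 mM MgSO4.

At an OD600 near 0.5, I'll pellet 1.5 mL of each culture and wash in buffer, then in a tenfold dilution of it, keeping the washes in case the cells break early. Each pellet gets 100 µL of pure water and goes back into the centrifuge within a minute. With 20 µL of supernatant per lane, I expect brighter DNA and RNA from the mutant.

One extra mutant tube can have 0.1 M NaCl as a rescue control. For the comparison itself, I'll inoculate both strains into unsalted GY.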